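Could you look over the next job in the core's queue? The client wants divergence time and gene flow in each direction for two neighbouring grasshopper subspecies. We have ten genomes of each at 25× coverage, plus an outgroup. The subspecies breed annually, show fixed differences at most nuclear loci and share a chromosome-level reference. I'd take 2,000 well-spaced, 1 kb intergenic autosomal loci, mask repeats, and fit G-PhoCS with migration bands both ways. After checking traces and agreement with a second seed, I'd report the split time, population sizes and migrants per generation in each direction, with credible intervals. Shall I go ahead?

The main question is whether anything besides migration could make these subspecies look as though they exchange genes. Retained ancestral variation could, but G-PhoCS models it through the ancestral population size, and fixed differences at most loci suggest that much of it has already sorted. Against that background, recently introgressed haplotypes should stand out. Slowly mutating loci could also look recently shared, but the outgroup helps distinguish them when rates vary among loci. Short, spaced, intergenic loci limit the effects of recombination and selection, and 25× coverage makes random genotyping error a small concern.

Collapsed duplicates are harder to dismiss. Grasshopper genomes are large and repetitive, and repeat masking can miss low-copy sequence. Reads from two copies mapping to one position create apparent heterozygotes in both subspecies. Where real shared variation is scarce, the model may explain even a few such loci as gene flow in both directions, and push the split earlier to compensate. A second seed would reproduce that result with equally good traces. I cannot tell how common this is with your reference, but the reads can separate the explanations: duplicates tend to show excess depth and heterozygosity in nearly everyone, whereas introgressed haplotypes have ordinary depth and segregate among individuals.

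If migration is very low, its direction may be poorly resolved, which should appear in the credible intervals. Annual breeding settles generation time, although the split in years will still scale with your assumed mutation rate. Migrants per generation do not depend on that rate.

Yes, go ahead, with one filter as you select the 2,000 loci: exclude candidates whose depth exceeds about 1.5 times the autosomal median, or which contain sites heterozygous in nearly all twenty animals. Then fit and report as you proposed.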